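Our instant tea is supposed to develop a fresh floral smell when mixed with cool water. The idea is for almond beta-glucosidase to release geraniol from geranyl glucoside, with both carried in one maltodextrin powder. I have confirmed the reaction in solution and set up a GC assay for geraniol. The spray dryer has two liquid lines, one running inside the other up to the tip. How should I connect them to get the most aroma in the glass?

Send the glucoside down the inner line and the glucosidase down the outer. Bulky proteins tend to collect at the droplet surface, which solidifies first, while small molecules can move toward the wet interior. Burying the enzyme for protection therefore probably lets it meet substrate while still active, spending your aroma in the dryer. This guidance comes from allicin powders, where the penalty is a fifth or more of the product. A slower or surface-sensitive enzyme may behave differently, so also run the lines swapped and compare both reconstituted powders by GC.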